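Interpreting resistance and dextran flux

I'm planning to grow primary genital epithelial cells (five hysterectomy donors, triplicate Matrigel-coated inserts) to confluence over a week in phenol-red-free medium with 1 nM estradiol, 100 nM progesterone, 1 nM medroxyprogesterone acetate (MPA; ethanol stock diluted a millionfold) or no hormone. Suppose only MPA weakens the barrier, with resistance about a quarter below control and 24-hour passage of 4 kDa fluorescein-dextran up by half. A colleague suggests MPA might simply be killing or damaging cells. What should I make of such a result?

Dextran added apically can remain there, stick to Matrigel or plastic, enter cells, or reach the lower chamber through junctions, gaps or transcytosis. Binding should be similar across matched inserts, and only dye reaching the lower chamber is counted. Transcytosis or liberated fluorescein could inflate that signal, but neither would lower resistance. Conversely, opening ion channels could lower resistance without passing dextran. Together, the two changes indicate more leakage between cells or through gaps.

Nonspecific poisoning is an unlikely cause. The ethanol is only about 0.0001%, and 1 nM MPA is a receptor-level concentration, far below those at which steroids disrupt membranes. Widespread killing would also tend to collapse resistance and raise dextran passage manyfold.

Subtle cell loss is harder to exclude. A quarter less resistance means a third more conductance, which in a tight monolayer could come from bare patches covering roughly 1% of the filter or less. Because MPA is present during growth, slightly slower coverage or increased shedding could produce this, and a bulk viability assay could miss it.

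The result would support a real, modest weakening of the barrier by MPA under these conditions, more likely through hormone signalling than outright toxicity. It would not by itself establish a tight-junction mechanism. The colleague's point is best settled by imaging whole inserts for nuclei, dead cells and ZO-1, alongside LDH release. Continuous monolayers with unchanged cell density and death would support altered junctional permeability.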